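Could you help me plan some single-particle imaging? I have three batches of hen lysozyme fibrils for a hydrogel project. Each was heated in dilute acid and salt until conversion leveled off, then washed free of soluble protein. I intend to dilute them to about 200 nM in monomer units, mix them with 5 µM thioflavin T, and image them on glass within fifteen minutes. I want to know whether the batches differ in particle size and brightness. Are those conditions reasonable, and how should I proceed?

Yes, go ahead with 5 µM. The time to worry about thioflavin T is when dilute protein is assembling in its presence. Full-length p53, for instance, can be inhibited at 10 µM, which is why its growth is followed at about 1 µM. Your fibrils are fully grown and washed before they meet the dye, so there is no assembly reaction for it to suppress. Ordinary staining is appropriate, and you do not need to regrow batches at different dye levels.

1. Filter the dye stock, then determine its concentration by absorbance. Use that stock for all three batches.

2. Resuspend each batch gently and in the same way. Avoid sonication, which would break the fibrils you want to size.

3. Dilute to 200 nM in a common buffer containing 5 µM dye, preferably in the imaging chamber itself. Aggregates stick to tubes and tips, so keep transfers few and identical.

4. Prepare at least three separate dilutions per batch, along with a blank containing only buffer and dye. Cover the chambers and allow the same settling time for each, such as ten minutes.

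5. Choose fields by a preset pattern. Keep illumination and camera settings constant, and make sure that the brightest particles do not saturate the detector.

6. Average around 50 frames of 50 ms per field, and locate particles with a bandpass filter. Set one detection threshold using the blank.

7. Record each particle's area and its corrected brightness, which is the sum of (I − B)/B over its pixels. Here I is the pixel value and B is the local background.

8. Compare the distributions between batches, treating each dilution as a technical replicate. Particles smaller than the optical resolution will all look similar in size.

If you later measure concentrated fibril suspensions, check with a dilution series that the signal remains proportional to mass, because those samples may need more dye.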